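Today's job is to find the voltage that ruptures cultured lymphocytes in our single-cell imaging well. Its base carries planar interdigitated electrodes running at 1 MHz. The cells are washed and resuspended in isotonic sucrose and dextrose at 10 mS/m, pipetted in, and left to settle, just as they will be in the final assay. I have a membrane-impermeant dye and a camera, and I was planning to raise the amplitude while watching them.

Can I trust cells at rest? That goes wrong in saline, where negative dielectrophoresis shelters them at the electrode centres and the threshold has to be found under flow. My medium is only 10 mS/m, far less conductive than cytoplasm. At 1 MHz these cells will be attracted to the edges, into the strongest field, so watching them in place is appropriate.

I'll go ahead with brief exposures at rising amplitudes, score rupture and dye entry, and keep an eye on temperature. Then I'll confirm the lowest fully effective setting on fresh loadings.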